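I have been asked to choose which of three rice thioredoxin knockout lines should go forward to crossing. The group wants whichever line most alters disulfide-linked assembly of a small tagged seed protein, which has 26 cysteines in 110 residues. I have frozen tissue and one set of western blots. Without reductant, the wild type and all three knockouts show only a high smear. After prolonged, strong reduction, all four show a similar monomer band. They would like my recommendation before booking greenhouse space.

Before ranking anything, I need to compare each line with wild type across a series of reductant doses. A subunit stays in the smear whether one disulfide holds it or six, and complete reduction erases that distinction too. These blots could therefore hide a large difference. Partial reduction should release the lightly linked subunits first.

I will make fresh lysates without reductant, including 100 mM N-ethylmaleimide to stop disulfides forming during extraction. If that alone gives a measurable mixture in non-reduced lanes, I can compare those directly.

Otherwise, I will split each lysate into SDS sample buffer at 0, 1, 4, 10 and 30% final β-mercaptoethanol. That series is an untested starting point, but I want the high end because the customary 4% may only partly reduce something so rich in cysteine. Every tube gets the same protein concentration, exposure time and ten minutes at 98°C.

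Each knockout gets its own gel, with wild type beside it at every dose. Untagged extract without reductant will separate the zero-dose pair from the others, since reductant diffuses. I will transfer everything, wells included, and calculate oligomer/(monomer + dimer + oligomer) per lane.

Oligomer should give way to monomer as the dose climbs. Pairs that are both all oligomer or both all monomer tell me nothing, and a believable difference should keep its direction across the remaining doses. I will fix a dose where wild type clearly shows both forms, then repeat with independent preparations. The top dose can report total expression only if the smear collapses.

My recommendation will be the line with the largest reproducible shift, if there is one. I must describe that shift as altered resistance to reductant, which is indirect evidence of crosslinking and does not give the oligomer fraction in living seeds.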